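Can a preparation step create the state that is later measured? Tissue for RNA sequencing is often dissociated on ice to keep its cells quiet. They nevertheless switch on heat shock genes, and the transcripts are easily mistaken for native expression. Even an accepted, careful procedure is a stimulus to something alive.

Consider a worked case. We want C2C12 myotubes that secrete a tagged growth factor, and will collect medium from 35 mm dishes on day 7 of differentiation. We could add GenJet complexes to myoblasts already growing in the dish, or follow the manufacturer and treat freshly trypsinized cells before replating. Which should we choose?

The second route takes cells apart shortly before they must perform, and disturbed cells commonly favour stress responses over productive work. Trypsinization corresponds to tissue dissociation, with concentrated polymer as an added burden. Here the damage appears as poor fusion and weak expression, probably through stress, so the factor could be misjudged as poorly secreted.

Single-cell sequencing needs dissociated tissue and must account for the consequences, whereas we can simply omit detachment. Choose the attached cells, at about 95% confluence. Let 2 µg DNA and 8 µL GenJet stand for 15 minutes in 200 µL serum-free DMEM. Exchange the growth medium for a separate 200 µL of serum-free DMEM to keep the cells just covered, and add the complexes for 20 minutes at 37°C. Then supply 2 mL growth medium, and begin differentiation after 3.5 hours.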